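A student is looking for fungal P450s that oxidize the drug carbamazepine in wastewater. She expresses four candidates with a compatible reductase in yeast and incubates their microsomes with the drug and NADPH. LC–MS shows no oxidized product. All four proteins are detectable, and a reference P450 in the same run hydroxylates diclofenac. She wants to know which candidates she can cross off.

**1. Do these data rule out any candidate?**

They do not. Expression shows only that protein is present, and a diclofenac control cannot validate a carbamazepine negative. An assay format can miss an active enzyme on particular substrates. Some plant P450s oxidize pinoxaden and clodinafop detectably in intact yeast but not in microsomes, while nicosulfuron can show the reverse. Longer exposure and poor uptake are the respective explanations, but neither is proven. Whether her enzymes behave similarly is unknown, so she should check both formats.

**2. What should she do at the bench?**

Most importantly, she should feed carbamazepine to induced cultures for 24 hours alongside empty-vector yeast, then compare the supernatants by LC–MS. Each format should include an enzyme known to oxidize carbamazepine.

To repeat the microsomal test, she can start from the plant enzyme conditions. She should bead-lyse induced cells cold, clear at 10,000 × g, and pellet membranes at 100,000 × g. Each 100 µL reaction contains 250 µg protein and 200 µM substrate in 50 mM Tris-HCl, pH 7.5. After adding NADPH to 1 mM, she incubates at 28 °C for 20 to 120 minutes, stops with one volume of acetonitrile:hydrochloric acid (99:1), centrifuges, and promptly injects 5 µL. She should check that her expected products tolerate acid. Product must exceed empty-vector and no-NADPH backgrounds and be confirmed by accurate mass and fragmentation.

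**3. How should she interpret and rank the results?**

Confirmed product in either format keeps a candidate. A negative is convincing only where the carbamazepine control works. Whole cells give no specific activities, so ranking requires microsomal rates within the linear range for time and protein. Because expression can vary over a hundredfold, she should digest microsomes with trypsin and measure a unique peptide against an isotope-labeled standard. P450 amount equals the light-to-heavy ratio times the amount of standard, and turnover equals product ÷ (time × P450 amount). This counts inactive protein, so it may underestimate the functional rate.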